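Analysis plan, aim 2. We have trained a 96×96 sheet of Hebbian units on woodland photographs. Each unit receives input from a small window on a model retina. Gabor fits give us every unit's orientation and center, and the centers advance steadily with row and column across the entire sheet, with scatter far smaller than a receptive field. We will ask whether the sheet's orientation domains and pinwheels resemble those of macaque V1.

We will measure the orientation map directly on the sheet. A sheet can mislead when it is only locally retinotopic, as in topographic ICA, because distant clusters with different orientations can view the same image location. Clustering must then be tested with units placed at their receptive-field centers. Our fitted centers already progress smoothly across the whole sheet, so its domains correspond to domains in visual space. We will therefore color the sheet cyclically by orientation, measure domain spacing, locate pinwheels, and compare pinwheels per squared domain spacing with macaque values.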